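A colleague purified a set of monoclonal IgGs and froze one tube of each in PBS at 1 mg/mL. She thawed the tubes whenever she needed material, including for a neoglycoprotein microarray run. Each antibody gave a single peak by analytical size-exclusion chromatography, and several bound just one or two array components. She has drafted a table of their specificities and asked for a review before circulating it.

The table should wait, because these antibodies were frozen without protection. Freeze–thaw damage can create narrow, convincing binding patterns while leaving the chromatogram almost unchanged. Her single peaks therefore cannot vouch for the assignments.

She should first run a protein-specific control IgG on the array, both fresh and after the same freezing history. Spots that appear only after freezing are artifact-prone. Dinitrophenylated BSA and a Kdo trisaccharide deserve particular attention. Antibodies that bind only such spots should be set aside, although a true binder could be among them. Recognition of several related glycans would be more persuasive.

Important clones need retesting after preparative size exclusion or fresh expression, followed by an independent binding assay. She should not expect a stabilizer to repair the old tubes.

For new preparations, she should measure concentration, keep an unfrozen reference, and add either 0.2 M trehalose or 1% BSA before the first freeze. Small aliquots, stored at −80 °C and each thawed once, should replace the single stock tube.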